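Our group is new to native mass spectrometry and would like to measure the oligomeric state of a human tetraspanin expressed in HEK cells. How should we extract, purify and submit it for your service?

We suggest mild detergent extraction, affinity purification and SEC. Start with 0.5 to 1 L of cells expressing a cleavable Twin-Strep or FLAG construct. If the protein is glycosylated, GnTI-deficient cells will simplify the spectrum.

Solubilize membranes for one hour at 4 °C in 1% DDM, 0.1% CHS, 50 mM HEPES pH 7.5 and 150 mM NaCl with protease inhibitors. Purify in about 0.02% DDM, omitting CHS at SEC if tolerated. Concentrate sparingly, typically with a 50 kDa cutoff, because excess detergent suppresses signal.

Aim to submit at least 50 µL at 10 to 20 µM, fresh on wet ice, avoiding glycerol, Triton and Tween. Book a date and confirm requirements before starting. Include 10 mL of SEC buffer, the exact construct sequence, a gel and the SEC trace. Exchange into 200 mM ammonium acetate with detergent at twice its critical micelle concentration is best done just before measurement. C8E4 and LDAO are worth screening then, as they release more easily but can disrupt oligomers.

Expect mass steps of 238 Da from palmitoylation. Tetraspanin associations also depend strongly on detergent and lipids, so a monomer in DDM does not exclude oligomers in cells. Save some membranes for comparison by crosslinking or a gentler GDN extraction.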